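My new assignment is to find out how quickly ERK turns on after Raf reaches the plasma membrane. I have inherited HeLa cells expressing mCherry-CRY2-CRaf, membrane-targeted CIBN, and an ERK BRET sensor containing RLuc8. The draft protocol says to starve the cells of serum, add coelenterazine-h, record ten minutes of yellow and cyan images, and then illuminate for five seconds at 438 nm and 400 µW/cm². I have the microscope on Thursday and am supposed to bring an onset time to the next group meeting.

The 438 nm pulse stands out, because it falls almost on the absorption maximum of coelenterazine-h, near 435 nm. Whether excited substrate is responsible remains unproven, but light in this region can temporarily dim RLuc8, and the planned 2 mJ/cm² is ample. Cyan falls, yellow/cyan rises, and recovery takes up to about two minutes. I could end up reporting the lamp's effect on the sensor as the onset of ERK activity.

Would the ratio rescue me? It changes by a factor of (1 − y)/(1 − c) for fractional losses y in yellow and c in cyan, so only equal losses cancel.

My main edit is to give up stimulating near CRY2's peak. I will use 490 nm, once, for 100 ms, and check that the filter shuts out the region around 440 nm. Roughly 55 µW/cm² should be enough to recruit Raf and start the cascade.

On Thursday I will search and focus in the red channel, keeping CRY2 inactive. On a spare dish I will adjust the dose, irradiance multiplied by time, until I have the least light that reliably drives mCherry from the cytoplasm to the membrane. That tells me the switch works, whatever BRET shows.

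I also need to plate cells with the sensor alone. They will get coelenterazine-h and the same pulse, and their ratio must remain flat before I trust an onset time. Simply leaving the shutter closed would miss the problem. I will look at cyan and yellow separately for a sudden, recovering cyan dip, remembering that real ERK activation lowers cyan too and that this control distinguishes them.

If I am forced back to 438 nm, I will cut the dose, which may be sufficient, and remove any frames within the control's recovery time. Few wavelengths have been checked, so 490 nm is just a practical choice. A different substrate, luciferase, or photoreceptor would mean testing again.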